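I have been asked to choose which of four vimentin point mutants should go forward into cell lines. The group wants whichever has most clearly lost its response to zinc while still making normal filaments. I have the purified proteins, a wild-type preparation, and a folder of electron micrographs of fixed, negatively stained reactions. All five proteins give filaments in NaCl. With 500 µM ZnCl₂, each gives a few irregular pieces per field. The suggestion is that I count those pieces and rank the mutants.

I cannot rank loss of function when even the wild type looks inactive. Zinc can drive vimentin into bundles big enough for a light microscope while leaving grids almost bare. They probably attach poorly or come off during blotting and washing, though that is untested. My counts could simply rank the leftovers. I need to assemble each protein on glass and look at it there, unwashed.

I will bring each to 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. On a slide, I will mix 5 µL with 5 µL of 1 mM ZnCl₂, add a coverslip, and wait about 15 minutes at room temperature without letting it dry. Then I will survey wide fields by differential interference contrast before zooming in.

Bundling is best documented for hamster protein at 2.5 mM zinc, so I will include that as a positive control and titrate our wild type first. Each protein also gets slides with no salt and with 150 mM NaCl, alongside a zinc-only blank. I will keep grids for both salts, since single NaCl filaments are too thin to resolve optically.

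Before calling any mutant defective, I will spin parallel reactions at 100,000 × g for 30 minutes and compare pellets and supernatants on a gel. A heavy pellet would suggest that the bare grids missed the product.

Three checks will tell me what the fibres are. For protein, I will label vimentin with tenfold molar excess FITC for 15 minutes, desalt, mix 1:4 with unlabelled protein, and assemble for confocal imaging. For zinc, I will add 1 mM Zinquin acid to an unlabelled reaction before covering it, exciting near 360 nm and collecting at 450–520 nm. For reversibility, 1 mM TPEN for 30 minutes against 500 µM zinc should disorganize the fibres and dim the Zinquin.

I will nominate a mutant only if both slides and pellets show a weaker response than wild type. These zinc levels far exceed free zinc in cells, so a cellular effect remains an open question.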